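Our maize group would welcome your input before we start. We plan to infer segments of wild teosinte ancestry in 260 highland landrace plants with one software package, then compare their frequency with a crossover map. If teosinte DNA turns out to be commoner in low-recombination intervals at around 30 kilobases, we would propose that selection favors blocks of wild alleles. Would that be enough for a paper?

Not yet. Some Neanderthal maps in Europeans show that same negative fine-scale correlation, plausibly because longer segments are easier to spot. If that applies to maize, software could create your result. Add a second package, vary probability thresholds, and use Haar wavelets to compare the maps and their recombination correlations scale by scale. Also run both packages on hybrids simulated without selection on your crossover map. A negative correlation in those calls but not in the true ancestry shows bias. Propose selection only if your pattern survives both checks.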